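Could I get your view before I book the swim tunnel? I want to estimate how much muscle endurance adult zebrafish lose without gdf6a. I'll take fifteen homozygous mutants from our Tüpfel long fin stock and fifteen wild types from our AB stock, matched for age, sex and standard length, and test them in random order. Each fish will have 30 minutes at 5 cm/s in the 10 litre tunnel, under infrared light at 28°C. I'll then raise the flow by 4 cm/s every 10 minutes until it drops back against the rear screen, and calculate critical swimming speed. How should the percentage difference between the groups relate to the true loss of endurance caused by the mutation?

Critical swimming speed reflects both the power that muscle can sustain and how efficiently the fish turns it into forward motion. Anything else that differs between the groups and affects either will enter the percentage.

The lighting and tunnel come first. Loss of gdf6a causes small eyes and poor vision, which could impair station holding. Infrared light largely removes that disparity by denying both groups visual cues, leaving the lateral line and touch. The water, acclimation and flow steps are shared, and one small fish will barely deplete oxygen or obstruct flow in 10 litres. These features should contribute little bias.

The stock is less innocent. Tüpfel long fin fish carry a dominant mutation that overgrows the fins, whereas AB fish have short fins. Standard length ends at the base of the tail fin, so matching it leaves this difference untouched. Long, flexible fins add drag and alter thrust, and a trailing tail may also meet the rear screen sooner. A rough estimate of the resulting speed penalty is 10 to 25%, which could equal or exceed the mutation's effect. For illustration, a true 10% reduction combined with a 20% fin penalty would appear as 28%. Other strain differences are also completely confounded with genotype, and random testing order cannot separate them.

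The percentage difference will therefore probably overstate the loss caused by gdf6a, and could be substantial even if there is no loss. Before the tunnel is booked, the comparison should be changed to homozygotes and wild-type siblings from a carrier cross, matched for fin length, ideally on a short-fin background. Wild types from the same long fin stock are the quickest reasonable substitute. Even then, the result should be reported as reduced critical swimming speed, since that percentage does not translate directly into lost muscle endurance.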